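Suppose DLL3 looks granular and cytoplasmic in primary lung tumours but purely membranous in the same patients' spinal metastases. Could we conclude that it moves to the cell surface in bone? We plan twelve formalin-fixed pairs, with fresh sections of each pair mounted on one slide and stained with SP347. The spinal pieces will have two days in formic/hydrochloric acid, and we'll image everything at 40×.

**Best answer:** Reviewers usually ask about staining batches, but sharing a slide disposes of that.

What the pairs don't share is their history before embedding. When a severe treatment is applied to just one side of a comparison, its effects are inseparable from the biology. Nor must those effects be simple fading. If one signal weakens and a spurious one appears elsewhere, the result looks like movement.

In your design, every spinal sample is decalcified and no primary is. You could end up reporting surface trafficking, and perhaps better access for a drug, in metastases that have unchanged DLL3 or none at all.

So no, you couldn't conclude that. Formic/hydrochloric acid for 24–48 hours reduces genuine SP347 staining and can create membranous staining in DLL3-negative cells, despite formalin fixation. Why is unknown, and the evidence is a small amount of cell-line work, but it could produce exactly your picture. Those metastases would be indeterminate, neither positive nor negative.

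Reserve soft tumour from each spinal lesion without decalcification, and score its membranes and cytoplasm separately. A real relocation should appear there too. If only bony tissue is available, try formic acid/sodium formate at pH 2.2, after checking replicate negative, low and higher-expressing material against formalin-only partners at your exposure time. Use it only if the negatives remain clean and the expressers keep their pattern and scores.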